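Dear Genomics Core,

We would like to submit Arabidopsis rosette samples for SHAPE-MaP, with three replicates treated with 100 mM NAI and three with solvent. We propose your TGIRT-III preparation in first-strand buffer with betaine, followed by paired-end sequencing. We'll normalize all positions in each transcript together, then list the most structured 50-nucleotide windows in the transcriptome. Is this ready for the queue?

Dear colleagues,

Your last step ranks windows of varying composition against a common yardstick. That works if every component answers the probe about equally. When one answers softly, the ranking partly measures how much of that component each window holds, and averaging cannot cancel an error that always points the same way.

In your analysis, a soft answer is read as pairing. Windows rich in a weakly reported base would therefore crowd your list even if they were open.

For NAI with TGIRT-III, the base to watch is adenine. It responds strongly in other SHAPE protocols, yet here it can show the smallest increase in mutation rate. The enzyme may be poor at turning its adducts into mutations, although lower modification is also possible. Please expect weak adenines provisionally, and don't count them alone as evidence of pairing.

The bench work can go ahead, but no general size is known for this deficit, so we suggest measuring yours. Keep positions with at least 1,000 reads in both treated and control libraries. Before normalizing, divide adenine's mean treated-minus-control increase by that of the other bases, and check that the replicates agree. Then rank your windows twice, with and without adenines, and report as structured those that stay unreactive both times.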